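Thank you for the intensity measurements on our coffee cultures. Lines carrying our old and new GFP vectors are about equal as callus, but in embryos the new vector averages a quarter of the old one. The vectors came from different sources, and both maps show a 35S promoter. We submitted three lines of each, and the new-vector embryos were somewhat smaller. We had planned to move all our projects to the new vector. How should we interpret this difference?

The new vector may really be weaker in embryos, but I would not move your projects or reject it on these data. Three lines each is a small sample, since independent lines can differ more than fourfold, and the embryos were not matched. I would consider these explanations in order.

1. The cassettes differ in a way that matters in embryos. A map label of 35S can cover different promoter lengths and single or doubled enhancers, while GFPs differ in variant and targeting. Leaders, introns and terminators also affect output, and equal callus signal does not guarantee equal expression elsewhere. In cotton, G3GFP can fade as callus forms embryos while sfGFP and Clover stay bright, though coffee may differ. Sequence both plasmids and compare the whole cassettes, including which GFP each encodes.

2. The smaller embryos are younger or simply thinner. Activity of 35S can vary with stage, although it can be strong in somatic embryos, and less tissue gives less signal. Compare embryos of the same stage and size, using mean intensity per area with untransformed background subtracted. If the gap closes, expression is probably fine.

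3. One or two lines are driving the averages. Plot each line separately, treating lines as the replicates. Overlapping groups would suggest insertion effects or silencing, which screening more lines can overcome.

The quickest useful test is to remeasure ten to twenty matched embryos per line while the plasmids are being sequenced. Keep the settings fixed and avoid greening tissue, because chlorophyll masks GFP. Include callus at a shorter exposure too, since saturated images can make unequal lines look identical.

If the gap persists, confirm it in eight to ten independent lines per vector and run RT-qPCR on callus and embryos. Less transcript points to regulatory elements or silencing, whereas similar transcript points to translation or the protein itself. If the GFPs differ, test the variant by putting only the old coding sequence into the new vector and comparing embryos again. Record embryo size and conversion as well, in case the new lines consistently lag.

Meanwhile, keep the old vector for embryo work. If you need the new backbone, moving the entire old GFP cassette into it is the most direct fix.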